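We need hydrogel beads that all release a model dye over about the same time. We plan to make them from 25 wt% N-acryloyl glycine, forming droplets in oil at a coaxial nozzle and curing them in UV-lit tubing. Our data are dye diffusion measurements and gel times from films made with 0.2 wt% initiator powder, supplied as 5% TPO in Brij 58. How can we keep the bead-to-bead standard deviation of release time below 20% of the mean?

The film recipe carries 0.19 wt% Brij 58, a surfactant, and that could spoil the release target as the droplets form.

1. Diffusive release time scales as R²/D, where R is bead radius and D is diffusivity. For narrow distributions, its coefficient of variation (CV) is therefore about twice the diameter CV. You need a diameter CV below 10%.

2. Diameter is set at the nozzle, where interfacial tension γ competes with drag and inertia. The relevant ratios are the oil's capillary number, μU/γ, and the aqueous Weber number, ρU²d/γ, with viscosity μ, velocity U, density ρ and nozzle diameter d.

3. Surfactant lowers γ and raises both ratios, pushing regular dripping toward irregular jetting. Even 0.1 wt% powder can spread diameters severalfold, and a threefold diameter difference means a ninefold release difference. Films give no warning because they never pinch off.

4. The powder must therefore be minimized. Screen downward in tenfold steps by photorheology and choose the lowest loading that gels reliably. Without that screen, start at 0.001 wt%: disperse 10 mg in 10 g of water and use 10 mg of stock per gram of aqueous phase.

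5. The cure must then come from concentration and time. Keep 25 wt% monomer, near pH 3 and without calcium. Illuminate for at least ten film gel times, starting near 20 minutes. Since volume equals total flow multiplied by time, 3.6 mL/h requires 1.2 mL of illuminated FEP tubing.

6. Tune the flows for steady dripping, size about 100 beads in oil, and check conversion by FTIR. If curing is incomplete, lengthen the exposure first. These checks matter because the tolerable loading is poorly mapped and the surfactant's role is inferred.

7. Finally, measure swollen radii in the release buffer, remeasure D with the revised recipe, and calculate the spread of R²/D. Confirm the prediction by following dye loss from individual beads.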